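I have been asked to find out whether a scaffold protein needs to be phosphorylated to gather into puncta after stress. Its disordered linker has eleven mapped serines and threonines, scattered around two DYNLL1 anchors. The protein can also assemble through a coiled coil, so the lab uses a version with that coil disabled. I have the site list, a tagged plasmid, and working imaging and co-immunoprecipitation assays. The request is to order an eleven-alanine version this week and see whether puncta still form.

Before I order anything, I need to mark the whole stretch that DYNLL1 holds at each motif. The anchor is three residues long, but the bound strand is roughly eight, extending mostly upstream. With no structure available, I will protect each anchor, at least five residues before its first position, and a small margin after it. Borderline sites count as inside.

Could I just spare the anchors? No, because an alanine even five residues upstream can loosen binding, and that loss can add to one at the second motif. With the coil disabled, the two together might abolish puncta, and I would wrongly blame missing phosphate.

My main construct will therefore carry alanines only outside the footprints. I cannot assume that a conservative replacement, or a change to the neighbouring kinase-recognition residue, is safe inside them either.

The protected sites get their own constructs, first singly and then together. I will build each single mutant from the parent, so that a flanking change at one motif never rides along in my test of the other.

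I will compare binding and puncta for all of them against the parent and a control with both anchors disabled. Puncta must be scored in the coil-disabled backbone, since a working coil could hide a defect. I also need to quantify the pull-downs, because a visible band may still represent too little binding.

Then I will measure binding before and after activating the kinase. If activation changes nothing, a weak mutant probably has an altered binding site. Direct weakening by flanking changes is an inference from limited evidence, so I will also compare unphosphorylated wild-type and mutant fragments in vitro. Lost phosphate cannot explain a difference there.

If the main construct forms puncta, I can call the removed sites dispensable for puncta, though that says nothing about the retained ones. If binding and puncta drop together, I cannot yet credit phosphorylation.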